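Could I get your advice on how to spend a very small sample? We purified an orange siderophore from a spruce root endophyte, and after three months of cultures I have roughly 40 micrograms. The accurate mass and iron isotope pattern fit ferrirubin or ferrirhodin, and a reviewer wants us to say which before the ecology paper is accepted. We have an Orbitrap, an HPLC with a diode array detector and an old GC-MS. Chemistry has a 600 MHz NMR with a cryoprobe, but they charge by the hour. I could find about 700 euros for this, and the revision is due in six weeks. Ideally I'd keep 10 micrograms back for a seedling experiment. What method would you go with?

I'd remove the iron and run MS/MS. Ferrirubin (trans) and ferrirhodin (cis) fragment alike as iron complexes, but differently without iron.

Set aside the seedling portion first. Rehearse on commercial ferrichrome, since losses matter at this scale, then treat 5 micrograms in water with excess 8-hydroxyquinoline (60 °C, 30 minutes). Extract five times with chloroform and desalt the aqueous phase on C18. Fragment m/z 958.47 at several energies around 35%, with resolution near 100,000.

Ferrirubin expels hydroxyornithine, giving a strong 828.399. Ferrirhodin mainly sheds acyl groups, giving 846.42, 734.37 and 622.32. Don't mistake its weak 828.410 for the trans marker. Report the geometry as assigned by MS/MS.

The rule rests on few compounds, so confirm an intermediate pattern by HPLC co-injection. Ask Biophore Research Products, EMC Microcollections or a siderophore lab about both standards today. Start on C18 with 10 to 35% acetonitrile in 0.1% formic acid over 30 minutes, monitoring 435 nm and m/z 1011.384. Once the standards resolve, run 5 to 10 ng of untreated sample alone and spiked roughly 1:1 with each. The match gives one taller peak, and the other gives two.

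If you have neither an answer nor standards coming within two weeks, remove the iron from the remainder for NMR. Use the smallest tube the probe supports and ask about overnight rates for a proton spectrum and selective ROESY. A strong correlation between the vinyl proton and methyl group indicates ferrirhodin, while one to the methylene indicates ferrirubin.

Start another culture now as insurance. If nothing works in time, ask the editor to accept "ferrirubin or its isomer ferrirhodin", provided your ecological conclusions hold either way.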